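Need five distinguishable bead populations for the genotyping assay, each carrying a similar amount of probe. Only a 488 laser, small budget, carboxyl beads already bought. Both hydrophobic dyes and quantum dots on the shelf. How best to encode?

Use one hydrophobic dye at four intensities, with undyed beads as the fifth code. Dyes load more evenly than quantum dots and generally leave the carboxyls available. Ideally, pair a 488-excitable dye read above 650 nm with a fluorescein reporter. A green dye with a phycoerythrin reporter also works, but needs more compensation.

Assuming polystyrene beads, start at 0.5% solids in water with 0.1% Pluronic F-127. Add dye in THF dropwise to 10 to 20% solvent, mix for 30 minutes in the dark, dilute tenfold and wash until the supernatant is nonfluorescent. Run a small titration first, choosing levels three- to fourfold apart in brightness. Reduce the THF if beads clump.

For similar probe loading, give all five populations the same solvent treatment, then couple in parallel. Per five million beads, start with 0.2 nmol amino-modified oligo in 50 µL of 0.1 M MES, pH 4.5, and two 30-minute rounds of 25 µg fresh EDC. Check loading with labelled complements and adjust the probe input for outliers.

Before scaling up, take the mixed beads through a mock hybridization, since heat can make dye migrate. If codes overlap or the brightest swamps the reporter, use two dyes at fewer levels. Quantum dots are the fallback if bleaching or broad dye emission remains limiting. Oleate-capped dots can collect at the bead surface and reduce coupling, probably by blocking carboxyls. Carboxyl titration can miss this loss, so recheck probe loading on every code if you switch.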